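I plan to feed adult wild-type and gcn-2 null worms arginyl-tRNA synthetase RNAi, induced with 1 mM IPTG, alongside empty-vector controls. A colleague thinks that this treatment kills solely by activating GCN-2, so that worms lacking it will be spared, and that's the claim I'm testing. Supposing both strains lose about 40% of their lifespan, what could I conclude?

When two strains collapse together after a heavy blow to an essential process, I ask whether a difference has been flattened. A defence that helps with mild damage is probably useless against severe damage. Indeed, your induction level conceals the greater sensitivity that gcn-2 mutants show under gentler knockdown.

For that to mislead you, though, your conclusion would have to depend on whether the mutants are more fragile. Your colleague predicts that they'll escape harm. A null strain that loses 40% of its life has plainly not escaped, and any hidden extra vulnerability couldn't save the prediction.

You could conclude that this treatment shortens life without needing GCN-2. Run it at 1 mM as planned, and compare each strain with its own empty-vector group.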